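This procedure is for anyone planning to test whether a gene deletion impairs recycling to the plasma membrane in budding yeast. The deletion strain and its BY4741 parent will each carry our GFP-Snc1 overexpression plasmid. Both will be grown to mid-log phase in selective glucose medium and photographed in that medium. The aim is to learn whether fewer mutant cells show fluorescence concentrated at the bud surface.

Most people would start by scoring GFP-Snc1 at the bud membrane, and that is correct here. Snc1 misleads when it is weakly expressed in acetate-starved cells, where it turns diffuse while GFP-Snc2 stays on a few bright puncta. Your cells are growing and overexpress the fusion, so it labels the bud membrane brightly.

1. Harvest both strains at a similar density and mount them in growth medium, because the assay depends on active growth.
2. Look at the parent first, because its bright bud outlines define the normal pattern.
3. Photograph the mutant with identical settings, so that exposure cannot create a difference.
4. Classify cells with similarly sized buds as having mainly surface or mainly internal signal, because polarity changes through the cell cycle.
5. Calculate the fraction with bud surface signal in each independent culture, so that you can judge the difference against ordinary variation.

Keep the GFP-Snc1 plasmid, and read a reproducible shift to internal structures as evidence of impaired return to the surface.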